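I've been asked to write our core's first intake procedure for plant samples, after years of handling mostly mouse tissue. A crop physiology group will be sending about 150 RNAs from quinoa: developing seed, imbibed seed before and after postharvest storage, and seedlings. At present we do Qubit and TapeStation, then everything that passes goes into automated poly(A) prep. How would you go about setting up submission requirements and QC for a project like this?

I'd keep your existing workflow, add a purity check, and pilot about 12 samples covering every tissue and storage condition before the group extracts the rest. Quinoa seed can carry polysaccharides, phenolics and saponins into the RNA, and neither Qubit nor TapeStation reliably reveals inhibitors.

Ask for at least 1 µg of DNase-treated RNA at 25 ng/µL or more in nuclease-free water, on dry ice, with a separate QC aliquot. Request one extraction method throughout, such as CTAB with lithium chloride or a kit proven on starchy seed. The sample sheet should record tissue, stage, seed lot, storage conditions and duration, imbibition time and extraction batch.

Start with 260/280 of 1.9 to 2.2, 260/230 of at least 1.8 and RINe of at least 7, treating these as review thresholds until the pilot is sequenced. Also flag viscous samples and NanoDrop concentrations over about 1.5 times the Qubit value. A column cleanup or lithium chloride precipitation usually rescues these, and RT-qPCR on an RNA dilution series will show whether inhibition remains.

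Read the traces by eye. Plants have 25S rather than 28S rRNA, and green tissues add plastid peaks that can lower the score of intact RNA. Stored seed is different. Months of warm, dry storage can lower integrity even in imbibed, fully germinable seed, so a fixed cutoff of 7 could reject that whole group. Check for this in quinoa by having both groups extracted side by side. If only stored replicates are consistently lower, re-extraction is unlikely to help, so agree a separate threshold, perhaps near 6.

Storage can also fragment mRNA while rRNA still looks respectable. Poly(A) selection turns that into 3' bias, which could masquerade as a storage effect on expression. Compare gene body coverage before and after storage in the pilot. If it differs appreciably, use plant rRNA depletion for every sample in that comparison, since your mouse probes won't be adequate.

For production, use one input amount and PCR cycle number, balance groups across the two plates, and put a pooled reference RNA on both. Around 30 million paired reads at 100 to 150 bases is sensible, as quinoa is tetraploid and its gene copies are similar. Agree beforehand who pays for failures, and have the group keep backup tissue frozen.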